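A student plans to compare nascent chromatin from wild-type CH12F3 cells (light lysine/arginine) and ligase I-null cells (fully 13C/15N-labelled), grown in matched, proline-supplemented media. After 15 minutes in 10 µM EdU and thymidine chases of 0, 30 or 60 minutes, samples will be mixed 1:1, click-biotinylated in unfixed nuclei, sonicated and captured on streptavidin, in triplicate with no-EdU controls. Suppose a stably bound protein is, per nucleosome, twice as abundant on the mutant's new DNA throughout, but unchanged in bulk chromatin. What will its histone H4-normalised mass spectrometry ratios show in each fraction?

Let's write down what we measure: the protein's heavy/light ratio divided by H4's heavy/light ratio in the same fraction. The mutant may differ in S-phase fraction, fork speed, EdU incorporation or recovery of its nicked DNA. Suppose these together give us only 0.6 times as many captured mutant nucleosomes. H4 then reads 0.6, our protein reads 1.2, and the quotient is 2. The factor cancels because both travel on the same fragments. Even altered nucleosome density does no harm, since the twofold difference is defined per nucleosome. Complete labelling and added proline take care of the main isotope biases.

Next we should ask whether heavy and light proteins can swap after mixing, since nothing is crosslinked. A rapidly exchanging factor could redistribute after sonication and drift towards a ratio of 1. But that requires a substantial share to dissociate and rebind during capture, and our protein is stably bound, so we expect little compression.

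What about bulk chromatin sticking to the beads? That would not cancel, because it contributes material with a ratio of 1. If it supplied a tenth of the wild-type signal for both proteins, with equal amounts from the mutant, we would read roughly 1.9. It would have to supply about half to bring us down to 1.5. With reasonable streptavidin washing that is unlikely, and the no-EdU controls show its size directly.

So we expect an H4-normalised mutant/wild-type ratio of about 2, or a log2 ratio of 1, in the captured fraction at 0, 30 and 60 minutes alike. The bulk input should read about 1, since newly labelled DNA is only a small part of the total. The no-EdU captures should contain little signal, with a ratio near 1 wherever one can be measured.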